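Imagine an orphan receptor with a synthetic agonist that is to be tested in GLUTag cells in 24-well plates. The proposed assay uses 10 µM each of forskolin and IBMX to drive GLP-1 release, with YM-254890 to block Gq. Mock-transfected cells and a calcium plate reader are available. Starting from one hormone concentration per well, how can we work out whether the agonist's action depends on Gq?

Write secretion with agonist as A = S × R, where S is secretion with the stimulus alone and R is the agonist's fold effect. With YM-254890 (YM), it becomes A′ = S′ × R′. Comparing agonist wells therefore gives A′/A = (S′/S) × (R′/R), which isolates the receptor only when S′ equals S.

With forskolin/IBMX in GLUTag cells, S′ is smaller than S. YM suppresses this response without any added receptor, strongly at 3 µM and still at 100 nM. The cause is unknown, and might be an off-target action or a need for basal Gq activity. We therefore change the stimulus to 300 nM phorbol 12-myristate 13-acetate (PMA), whose roughly fourfold response YM does not detectably reduce. The procedure follows from this.

1. Titrate YM against agonist-evoked calcium flux and select the lowest maximally inhibiting dose. Check that calcium responses to 15 mM KCl remain.

2. Set up the secretion assay. Workable conditions are 100 nM YM, 15 minutes of pretreatment and two hours of stimulation in 1 mM glucose.

3. Measure basal, PMA-only and PMA-plus-agonist release, with and without YM, in mock and receptor cells.

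4. Confirm that S′ matches S and that R clearly differs from 1. PMA can push R towards 1, leaving nothing to test. In that event, try 50 mM KCl first. Limited evidence suggests that it largely escapes suppression, and you must check that it reveals your receptor.

5. Calculate 100 × A/S and 100 × A′/S′, and look at the raw concentrations too. These ratios are also workable with forskolin/IBMX, but a conclusion from that suppressed baseline alone is provisional.

The algebra cannot remove one limitation. PMA activates protein kinase C downstream of Gq and might hide a Gq contribution, and its ability to reveal one is not established. State that limit, then conclude in favour of Gq involvement if YM moves the percentage towards 100, or that the effect does not need Gq if it stays clear and unchanged.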